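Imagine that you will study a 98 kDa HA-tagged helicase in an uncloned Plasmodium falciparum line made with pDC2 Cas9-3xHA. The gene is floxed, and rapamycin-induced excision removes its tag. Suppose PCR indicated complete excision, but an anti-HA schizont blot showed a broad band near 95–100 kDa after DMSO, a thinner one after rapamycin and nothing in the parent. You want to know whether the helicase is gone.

Question 1. Does the remaining band show that the knockout is incomplete?

It does not. Such lines can go on making Cas9 after selection, and the construct gives HA bands at about 168 and 95 kDa that survive excision of the target. The blank parental lane cannot distinguish these from helicase, because the parent has neither tagged protein.

Question 2. How should you repeat the blot?

Load the parent, both treated samples and a line in which the same Cas9 is the only protein carrying HA. Image the full membrane and verify the 168 kDa band in that added control. Try running the gel longer to split the broad band. Should it stay merged, move to a helicase antibody or a different tag.

Question 3. Which signal measures depletion?

Use only the band that is missing from both controls, present after DMSO and lost after rapamycin, and omit both Cas9 bands from the calculation. If that band vanishes and only the bands shared with the Cas9 control remain, conclude that the knockout worked.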